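Ornithine can more than double in mouse blood left on ice for a couple of hours, while arginine plunges. The enzyme arginase probably continues converting one to the other. The general point is that chilled material can keep changing, so its history may be mistaken for biology.

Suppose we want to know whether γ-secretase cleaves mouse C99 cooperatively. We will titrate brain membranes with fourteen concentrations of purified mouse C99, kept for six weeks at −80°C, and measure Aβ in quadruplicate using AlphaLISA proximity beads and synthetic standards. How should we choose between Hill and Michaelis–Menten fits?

Both workflows include a cold pause during which one form may give way to another, although their mechanisms differ.

| Part | Blood | Titration |
|---|---|---|
| Pause | Hours on ice | Weeks frozen |
| Suspected change | Enzymatic conversion | Aggregation |
| Inflated reading | Ornithine | Scarce Aβ |
| False conclusion | Altered metabolism | Cooperativity |

In standard AlphaScreen titrations, C99 frozen for over a week is especially liable to produce scatter, lags or steps at low substrate, despite vigorous activity at saturation. Aggregates probably tether beads together. Mouse C99 with AlphaLISA may do likewise, and a Hill fit could then win for the wrong reason.

Before comparing models, run the titration with C99 used immediately after purification, alongside the stored stock. Serially dilute low-substrate reactions from both, since synthetic standards don't mimic the artifact. Valid samples should dilute proportionally. Consider cooperativity only if the lag recurs with fresh substrate that passes this test.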